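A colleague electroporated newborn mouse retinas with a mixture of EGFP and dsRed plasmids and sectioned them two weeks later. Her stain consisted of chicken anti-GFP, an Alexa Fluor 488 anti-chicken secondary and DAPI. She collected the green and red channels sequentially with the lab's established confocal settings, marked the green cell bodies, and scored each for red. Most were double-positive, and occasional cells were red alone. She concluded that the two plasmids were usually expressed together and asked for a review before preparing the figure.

Her conclusion is reasonable, and the count can go into the figure.

The thing to consider with extensive green and red overlap is how the red signal was produced. When dsRed is detected with a rabbit anti-RFP antibody, that antibody sometimes recognizes EGFP as well. Cells containing only EGFP then appear in both channels, while cells containing only dsRed still look red. In such an experiment, the overlap cannot be trusted until a fully stained EGFP-only sample or native dsRed fluorescence supports it.

Her stain contained no anti-RFP. The only primary was directed against GFP and was detected in green, so the red channel already records dsRed's own fluorescence. There is no anti-RFP binding to test or correct for.

She should finish in the normal way, dividing double-positive cells by all green cells in each retina and summarizing across animals. The legend should give her thresholds and state that dsRed was imaged without amplification, since very weakly expressing cells may have gone undetected.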